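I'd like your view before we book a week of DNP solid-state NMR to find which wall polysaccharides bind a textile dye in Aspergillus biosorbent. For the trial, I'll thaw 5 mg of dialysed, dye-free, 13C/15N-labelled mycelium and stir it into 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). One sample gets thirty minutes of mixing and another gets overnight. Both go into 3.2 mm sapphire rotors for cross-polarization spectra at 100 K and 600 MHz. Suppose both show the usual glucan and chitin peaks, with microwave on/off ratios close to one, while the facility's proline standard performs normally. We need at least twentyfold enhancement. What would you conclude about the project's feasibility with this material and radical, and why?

The proline standard argues against a fault in the microwaves, field setting or cooling. Normal glucan and chitin peaks show that labelling and cross-polarization work, but those peaks would appear without any radical nearby. Working at 600 MHz reduces AMUPol's efficiency, though hardly to a ratio of one. The failure therefore seems to lie in the preparation.

Thirty minutes could be too short for penetration, while overnight could allow nitroxide reduction. However, 50 µL at 10 mM contains a micromole of nitroxide groups, a large demand on 5 mg of dialysed mycelium. Residual metabolism could consume some, but nearly complete destruction within half an hour in concentrated glycerol seems unlikely. There is no dye to blame.

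Much less radical would polarize too little material, and much more would broaden and quench signals. Ten millimolar should lie on the broad useful part of that curve. A biosorbent might sequester it, but stripping the solution would require binding around seven percent of the sample's mass. That is possible, though not my first explanation.

The size of the mycelial pieces has not been controlled at all. Stirring leaves clumps of matted hyphae with dense walls, and polarization spreads only tens to hundreds of nanometres from the radical through protonated material. If AMUPol is excluded from much of that structure, longer soaking will level off with most of the wall still unpolarized. Both samples could then fail for the same reason. Breaking up the material should expose more wall to the radical and glassing solvent, although harsh milling could alter the architecture that binds the dye.

I would conclude that stirring is inadequate and that feasibility remains open. Before booking the week, I would run one short trial with mycelium gently hand-ground in fresh AMUPol solution for about ten minutes, kept cold, then packed and frozen promptly. I would check an aliquot by EPR for surviving radical and book only if the polysaccharide peaks reach twentyfold. I am confident that rejecting the project now is premature, but only moderately confident that grinding will meet the target.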